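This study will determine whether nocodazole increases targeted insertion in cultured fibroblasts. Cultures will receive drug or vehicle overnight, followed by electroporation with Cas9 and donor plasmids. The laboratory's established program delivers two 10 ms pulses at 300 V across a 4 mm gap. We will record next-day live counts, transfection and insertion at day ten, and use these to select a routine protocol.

These counts will reflect pulse injury as well as editing, because overnight arrest can make 300 V kill most fibroblasts. We will therefore test 225, 250 and 300 V after a 15-hour arrest, normalize survival to arrested, unpulsed controls, and select the voltage yielding the most live transfected cells. Since pretreatment barely improves knock-in, another arm will receive 70 µg/ml nocodazole only in the cuvette, at 300 V. Its possible fourfold gain rests on one reporter system, and findings vary between laboratories, so we will verify it against matched DMSO by sequencing both junctions.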